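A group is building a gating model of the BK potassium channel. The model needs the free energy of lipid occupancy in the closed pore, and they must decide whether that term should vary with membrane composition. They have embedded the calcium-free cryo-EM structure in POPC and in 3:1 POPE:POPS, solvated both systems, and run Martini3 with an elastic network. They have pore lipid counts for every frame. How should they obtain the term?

The natural first move is to take the fraction p of frames containing pore lipid and calculate ΔG = −kBT ln[p/(1 − p)] for each membrane. But consider how p arises. If the cavity is dry for a fraction f of the time, then

p = (1 − f)p(wet) + f p(dry).

Atomistic calcium-free BK usually narrows and dewets, admitting tails. In Martini3 it can stay wet, possibly because the network prevents that rearrangement. Then f is zero and you measure only p(wet), although the closed state probably calls for p(dry). Drying can raise occupancy sharply and erase a composition difference, so measure both terms.

1. Build each membrane with a wet and a dry pore, otherwise identically.
2. For the dry pore, delete cavity water and apply V = ½k(R − r)² to water beads at r < R, with zero potential elsewhere. Measure r from the centre of a ring of pore-lining backbone beads. Start at R = 1.1 nm and tune R and k until only the cavity dries.
3. In GROMACS, use a spherical flat-bottomed restraint with negative radius and all water reference coordinates at that centre. The sphere is fixed, so restrain the backbone at about 1 kJ/mol/nm² in both conditions and check alignment.
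4. Sample tens of microseconds per condition, using independently built replicas for errors.
5. Count water, headgroups, tails and distinct lipids in a cylinder of 1 nm radius reaching 2 nm from the innermost filter residue toward the cytoplasm.
6. Multiply lipid beads by four and compare with atomistic block, which involves roughly 20 or more tail heavy atoms.
7. Calculate ΔG separately for each condition, adding pure POPE before assigning any difference to charge.

Tentatively use the dry value for the closed state and the wet value for an intermediate. Forced drying supplies neither f nor the protein's rearrangements. The evidence rests on one channel, so check hydration with your own network.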